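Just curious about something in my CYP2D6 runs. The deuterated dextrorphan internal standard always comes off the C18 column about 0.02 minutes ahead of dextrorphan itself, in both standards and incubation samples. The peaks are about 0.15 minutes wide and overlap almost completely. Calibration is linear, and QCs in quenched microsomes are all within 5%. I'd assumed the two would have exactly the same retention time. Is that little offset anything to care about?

No, that's normal, and your method is fine. Deuterated compounds commonly elute slightly ahead of their unlabelled versions on reversed-phase columns. Bonds to deuterium are effectively a little shorter and less polarisable than bonds to hydrogen, so the labelled molecule interacts slightly more weakly with the C18. The shift tends to grow with the number of deuteriums.

An offset only matters when it's large enough for the two peaks to experience different ion suppression, because the internal standard then stops correcting properly. Yours is about a second on a nine-second peak, so they enter the source in practically the same background. QCs within 5% in quenched microsomes are good evidence that the correction is working.

Just keep both peaks comfortably inside their integration windows. If you ever move to a dirtier matrix such as plasma or urine, or change the chromatography enough to pull them apart, check the area ratio in a few spiked matrix lots as you would for any method change. For these CYP2D6 runs, carry on as you are.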